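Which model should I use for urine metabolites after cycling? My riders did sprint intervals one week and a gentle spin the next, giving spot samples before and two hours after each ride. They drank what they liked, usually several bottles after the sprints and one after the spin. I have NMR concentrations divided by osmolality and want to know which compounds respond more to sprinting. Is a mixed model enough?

Those extra bottles stand out, because they probably diluted the sprint samples most. If osmolality falls fivefold, any reading that stays level, including fitted noise or an imputed constant, appears to rise fivefold. Your model would credit sprinting.

Before fitting it, examine the most dilute spectra and count unquantifiable values per ride and time. Drop compounds from comparisons where they are largely unmeasurable. Then graph undivided concentrations against osmolality on log axes, both pooled and within groups. Slopes around one justify dividing. Keep flat compounds out of the normalized table.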